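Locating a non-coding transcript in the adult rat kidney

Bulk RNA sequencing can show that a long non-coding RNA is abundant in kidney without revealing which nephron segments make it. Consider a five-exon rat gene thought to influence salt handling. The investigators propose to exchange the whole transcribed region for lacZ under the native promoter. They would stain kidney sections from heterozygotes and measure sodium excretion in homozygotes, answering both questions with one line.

Choose the insertion point separately for each question. For staining, preserve exon 1 and the first intron, and replace from exon 2 with lacZ carrying its own start codon and Kozak consensus. For physiology, use the fuller deletion, because a leftover RNA fragment might function. Build both and compare their phenotypes. Favor exon 2 also when a neighboring gene may share the promoter.

The single-line proposal assumes that a promoter suffices for expression. However, a whole-gene replacement can be a good knockout and a silent reporter, possibly because it removes regulatory or splicing elements. The evidence is confined to mouse Hotair, and exon 1 replacements often work, so in rats this choice is a precaution.

Validate either allele before mapping. Stain sections from about five heterozygotes beside wild-type littermates, which reveal the kidney's endogenous galactosidase activity, and a proven lacZ line. Compare them with in situ hybridization in age-matched wild types. If the RNA is present and the control stains, blank sections implicate the allele, and hybridization should supply the map. If the RNA is missing too, examine other ages or inducing conditions.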